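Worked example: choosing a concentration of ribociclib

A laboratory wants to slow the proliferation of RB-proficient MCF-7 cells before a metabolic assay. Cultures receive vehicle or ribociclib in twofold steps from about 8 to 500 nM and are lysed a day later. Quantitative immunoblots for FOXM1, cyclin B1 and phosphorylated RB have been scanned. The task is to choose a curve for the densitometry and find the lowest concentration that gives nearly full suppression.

A descending four-parameter logistic curve is appropriate. Express each loading-corrected signal as a fraction of vehicle and fit y = bottom + (top − bottom)/(1 + (dose/IC50)^h), where h is the slope factor. The dose giving 90% of the maximal decrease is IC50 × 9^(1/h).

This model assumes that more drug never brings a protein back. That assumption can fail when a CDK4 inhibitor is used at concentrations that also reach CDK1 or CDK2. Cells may then stop in G2/M, a stage rich in cyclin B1 and FOXM1, so the bands strengthen although division remains blocked. The deciding comparison is between the highest dose and the compound's potency against those other kinases.

Here the highest dose is 500 nM, and ribociclib inhibits CDK1 and CDK2 only at far greater concentrations, even with purified enzymes. The whole series lies within its CDK4/6-selective range, so G1 arrest and a steady decline are expected. The laboratory should fit the usual curve, inspect the residuals, and choose a tested dose near the lower plateau.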